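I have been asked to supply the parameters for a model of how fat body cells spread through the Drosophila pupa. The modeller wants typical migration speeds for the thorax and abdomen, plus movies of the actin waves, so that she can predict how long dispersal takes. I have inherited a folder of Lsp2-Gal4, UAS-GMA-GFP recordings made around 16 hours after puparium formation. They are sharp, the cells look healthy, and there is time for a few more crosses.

Every predicted arrival time will inherit the speed I hand over, so the reporter matters more than anything I do in the tracking software. GMA-GFP changes the speed of these cells, apparently lowering it, while their actin looks ordinary. Healthy-looking movies and a history of use therefore cannot clear this folder. Utrophin-GFP is no escape, since it slows the cells and visibly stabilizes their meshwork. I will record afresh with LifeAct-GFP, which has no significant effect on speed with this driver.

That does not prove it inert, so I will measure its bias.

1. I will use Lsp2-Gal4 to express nuclear mCherry alone or with LifeAct-GFP. A third cross with GMA-GFP will show how far off the inherited movies might be.
2. Starting about 16 hours after puparium formation, I will film roughly 20 pupae per genotype for three hours on a low-magnification widefield microscope.
3. I will take frames every 90 seconds throughout, because sparser sampling lowers measured speed, and compare thorax with thorax and abdomen with abdomen.
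4. I will track nuclei automatically in Z projections, keep tracks of at least 90 minutes, and fix errors.
5. I will divide each path length by its duration and average within pupae. Fractional bias is (reporter speed / control speed) − 1, with a confidence interval using pupae as replicates.
6. I will image horizontally moving cells by confocal every 30 seconds for 20 minutes, looking for roughly two waves per cell, peaking at the rear, and a shifting meshwork over part of the cortex.

The modeller gets the numbers once the dynamics look normal and the bias interval lies within what her predictions can tolerate. I will attach the genotype, region and frame interval to each value.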